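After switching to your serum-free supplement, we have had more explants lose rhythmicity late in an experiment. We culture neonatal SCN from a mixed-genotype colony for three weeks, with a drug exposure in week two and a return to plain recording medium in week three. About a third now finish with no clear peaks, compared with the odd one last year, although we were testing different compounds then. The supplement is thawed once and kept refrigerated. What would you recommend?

I'd first suspect incomplete recovery from the new compounds, especially in mutants, although ageing supplement could contribute.

1. Sort the failures by treatment and genotype. If vehicle controls stay rhythmic, suspect carryover or toxicity. Use three warm washes and a fresh insert, then lower the dose if needed. If the failures are Bmal1 nulls given MDL-12,330A or H-89, first try a second medium change several days later and record another week, as one often doesn't restart them.
2. If only mutants fail, including controls, they may be damping naturally. Compare within genotypes.
3. If untreated wild types also fail, check supplement age and evaporation. Freeze single-use aliquots, use thawed stock within a week, and replace medium and luciferin weekly in tightly sealed dishes.

Before discarding flat explants, give them fresh medium with 10 µM forskolin, since returning peaks show the tissue is viable. If the cause remains unclear, compare refrigerated supplement, fresh supplement and your previous medium on untreated littermates.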